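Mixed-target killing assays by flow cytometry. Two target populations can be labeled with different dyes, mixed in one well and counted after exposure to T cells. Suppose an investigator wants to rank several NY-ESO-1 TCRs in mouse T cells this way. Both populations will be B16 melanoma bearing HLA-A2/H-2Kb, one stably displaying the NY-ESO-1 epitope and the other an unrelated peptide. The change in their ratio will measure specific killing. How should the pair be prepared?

The ratio is informative only if T cells can recognize the displayed complex. Stable display usually relies on a single-chain trimer, which tethers peptide, β2-microglobulin (β2m) and heavy chain. In this system, trimers made with mouse β2m and either Y84A or a disulfide trap provoke no response, even from T cells that efficiently kill peptide-pulsed targets. A good receptor would therefore score as inactive. The modifications or mouse β2m may disturb the complex, or expression may simply be poor, but the cause is unresolved.

Use the following design, which supports specific killing, in its entirety.

1. Begin the reading frame with the human β2m leader and the epitope. Continue with a 15-residue glycine-serine linker containing no cysteine, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored heavy chain.
2. Form the heavy chain from HLA-A2 α1 and α2 and from H-2Kb α3, the domain that engages mouse CD8. Leave tyrosine 84 intact and introduce H74L, counting from the mature protein's first residue.
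3. Make the reference population with an identical trimer carrying the irrelevant epitope.
4. Stain both populations for human β2m. This verifies surface expression, while recognition requires a functional test.
5. Add a nearly nonbinding TCR to the panel. Even poor receptors can respond somewhat to this trimer, so the ranking needs that baseline.
6. Prepare B16 expressing the untethered hybrid heavy chain, and pulse them with 10 µM NY-ESO-1 C9A peptide, a variant that avoids unwanted disulfides. Pretreat these and the trimer targets with IFN-γ, and test the same T cells on each at two per target.

Interpret any unchanged ratio in light of the last step. Specific loss of pulsed cells with survival of trimer cells directs attention to the construct. Proceed to ranking once the trimer population is itself specifically killed.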